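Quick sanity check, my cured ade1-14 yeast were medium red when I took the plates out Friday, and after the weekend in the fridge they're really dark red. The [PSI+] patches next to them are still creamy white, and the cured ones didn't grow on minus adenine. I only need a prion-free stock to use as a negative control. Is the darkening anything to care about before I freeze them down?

No, that's normal, so go ahead and freeze them. The red pigment in ade1-14 [psi-] cells keeps developing as colonies age, and a few days in the fridge is a standard way to bring out the color. Red patches that don't grow without adenine, beside [PSI+] patches that stay white, are just what you want.

Grow a single red colony overnight in YPD, add glycerol to 15%, and store at −80°C. When you revive it, streak it beside the [PSI+] strain for an easy color reference.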